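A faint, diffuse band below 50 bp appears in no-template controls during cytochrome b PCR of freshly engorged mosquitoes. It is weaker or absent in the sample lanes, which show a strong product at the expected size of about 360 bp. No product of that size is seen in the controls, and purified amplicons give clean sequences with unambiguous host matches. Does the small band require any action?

No, it needs no action. A faint, diffuse band below 50 bp is almost certainly primer dimer, perhaps with some unused primer. It is strongest in the no-template controls because the primers have nothing else to bind, and it fades in the samples because the real target competes for the reagents.

The contamination that matters in this assay would give a band at about 360 bp in the controls, and you have none. Together with strong sample products and clean sequences, that means you can accept the host identifications and keep the protocol as it is. Continue including a no-template control in each run and an extraction blank in each batch, and record the small band as primer dimer so that nobody later scores it as a failed control.

It would only be worth revisiting if the dimer began to dominate while the target weakened, which can happen with more digested blood meals, or if the starts of your reads became messy. In that case, use a hot-start polymerase and try lowering each primer to about 0.2 µM. If you clean up enzymatically, switch to beads or a column for those samples, because exonuclease I removes leftover primers but leaves double-stranded dimers.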